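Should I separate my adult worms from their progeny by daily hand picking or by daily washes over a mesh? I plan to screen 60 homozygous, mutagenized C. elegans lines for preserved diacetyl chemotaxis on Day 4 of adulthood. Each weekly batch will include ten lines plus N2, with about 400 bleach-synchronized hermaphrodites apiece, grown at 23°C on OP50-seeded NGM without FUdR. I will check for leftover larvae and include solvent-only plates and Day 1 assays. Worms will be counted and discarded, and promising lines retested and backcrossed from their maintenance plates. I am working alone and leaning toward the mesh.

Eleven strains at 400 worms each means 4,400 transfers a day. Even at three or four seconds per worm, that is roughly four to five hours of uninterrupted picking for one person, with the last strain handled much later than the first. I would need a substantial flaw in the mesh to accept that.

A mesh sorts by size, and mutagenized lines will not all have N2 proportions. Thin or small adults might slip through, leaving an unrepresentative remainder. But with daily separation at 23°C, the progeny are mostly eggs and young larvae, far smaller than even a modestly undersized adult. An extreme line would reveal itself through obvious losses. Larvae that escape several washes could grow up and masquerade as well-preserved old worms, which is the more dangerous error, but the planned check for leftovers addresses it.

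Lines may also differ in their response to washing. Brief handling off food can alter behavior, and N2 cannot control for every genotype's sensitivity. Still, the animals return to food between washes, and chemotaxis assays ordinarily involve washing anyway. Day 1 assays expose baseline sensory or movement differences, and solvent-only plates expose directional bias. Picking would introduce its own selection, since it is easy to favor the healthiest-looking animals.

Bleaching together does not guarantee that every line matures together, and egg-laying defects may cause some to lose adults to internal hatching without FUdR. Neither problem is cured by picking, so neither decides this choice. A first-pass screen can tolerate some misleading candidates when retesting and backcrossing follow.

Finally, I wonder whether stray worms on a mesh could mix the lines. That would matter greatly if assayed animals founded the next generation. Here they are counted and discarded, and follow-up starts from maintenance plates, so a rare stray barely shifts a population score and cannot contaminate a stock. Nothing depends on recovering fertile Day 4 animals either.

Daily mesh washes are my choice, with the controls already planned.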